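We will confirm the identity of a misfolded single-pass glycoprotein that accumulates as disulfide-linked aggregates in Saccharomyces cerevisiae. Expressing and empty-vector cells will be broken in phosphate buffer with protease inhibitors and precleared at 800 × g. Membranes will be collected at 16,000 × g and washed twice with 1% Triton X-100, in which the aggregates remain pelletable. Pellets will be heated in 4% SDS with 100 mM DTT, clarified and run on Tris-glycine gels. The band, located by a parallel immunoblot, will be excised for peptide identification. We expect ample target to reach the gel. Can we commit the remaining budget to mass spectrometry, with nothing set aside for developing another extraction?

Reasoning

Where could the target be lost first? The 800 × g spin removes unbroken cells, wall debris and some nuclei with attached ER. Some aggregate may go with them. Would that defeat the experiment? I doubt it. The spin is gentle, and identification needs only enough protein, not full recovery. Some small membranes will also escape at 16,000 × g, but much of the yeast ER pellets there.

Do the Triton washes carry it away? The aggregates are stated to remain pelletable, so the washes should enrich them while removing other membrane proteins.

Does the pellet then dissolve? This matters most, because clarification discards whatever does not. The aggregates are linked by disulfides, and 100 mM DTT with heat should break those. The 4% SDS should undo the remaining noncovalent contacts. Any extra disulfides formed during lysis get reduced too. Could heating create new aggregates? That is mainly a problem for very hydrophobic proteins with many membrane spans. With a single span, I rate the risk low. Nothing here points to amyloid or covalent attachment to the wall.

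What happens on the gel and afterwards? Glycosylation may shift or broaden the band, but the parallel immunoblot locates it. Glycosylated peptides and the membrane segment may be missed in the search. Does that matter? Not much, since a few unique peptides from the rest of the protein establish identity. Yeast proteins will share the slice, but their sequences differ, and the empty-vector sample provides the background comparison.

I find no step likely to remove most of the target, and the extraction matches the chemistry holding it together. I am fairly confident that enough will reach the gel. Go ahead and commit the remaining budget to mass spectrometry, without a reserve for another extraction.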